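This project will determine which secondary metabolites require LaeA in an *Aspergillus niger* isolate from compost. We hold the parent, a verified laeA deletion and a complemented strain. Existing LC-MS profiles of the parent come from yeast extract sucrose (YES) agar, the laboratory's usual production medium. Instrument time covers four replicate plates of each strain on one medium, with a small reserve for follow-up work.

We will run the main comparison on Czapek yeast autolysate (CYA) agar. Although YES yields slightly more compounds, it allows asperrubrol, atromentin and JBIR86 to form without LaeA. All three need LaeA on CYA, so keeping our usual medium could conceal a substantial part of the phenotype.

1. Each liter of medium will contain 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. All strains will grow in darkness at 25 °C for seven days, a workable time that is not a proven optimum.
3. Three plugs from each plate will be extracted with ethyl acetate, dichloromethane and methanol. Extracts will be dried and redissolved in methanol for LC-MS.
4. We will compare peak areas for both decreases and increases. Peaks absent from the parent will be included, since compounds such as aspernigrin A can appear when LaeA is lost.
5. A change will count as a hit only if complementation reverses it.
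6. We will measure culture pH, because losing LaeA impairs acidification. If the strains differ, a repeat at controlled pH will test for an indirect effect.
7. Reserve time will go first to liquid nitrate minimal medium, which can reveal large increases in BMS-192548 but may miss atromentin and JBIR86 entirely. YES will follow, to test for bypass and cover compounds such as pyrophen.

Conclusions will be stated per medium. Unchanged compounds will be described as not requiring LaeA under that condition, and those absent from both parent and mutant as untested. Support for this choice of medium comes from a single lineage, so our isolate may differ. If an expected loss fails to appear, we will try a leaner medium before concluding independence.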